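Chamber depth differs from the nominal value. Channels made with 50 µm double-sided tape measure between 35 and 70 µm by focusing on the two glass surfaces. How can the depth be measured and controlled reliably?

Check first whether you are correcting for refraction. With a dry objective and a water-filled channel, true depth is about 1.33 times the focus travel, so 50 µm reads as roughly 38 µm. That could explain your low readings, but the spread probably also reflects uneven pressing, burred tape edges or a bowed coverslip.

1. Measure empty channels with a 40× dry objective, which needs no index correction. Focus on faint marker lines on the inner faces, always approaching from the same direction to avoid backlash.
2. Repeat one spot five times, then map the centre, edges and ends. Poor repeats implicate the measurement, a centre that differs from the edges means bowing, and a gradient means uneven tape.
3. Cut the tape with a fresh blade, lay it without stretching, and keep channels 2 to 3 mm wide.
4. Press every chamber under the same flat weight for the same time.
5. Recheck after filling, applying the correction, since capillary forces can pull the coverslip inward.

If you need better than about 10%, replace the tape with UV adhesive containing calibrated 50 µm glass spacer beads, cured under light pressure. Rectangular glass capillaries are easier if their shape suits you, though they also need checking. Either way, record the depth where you actually image.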